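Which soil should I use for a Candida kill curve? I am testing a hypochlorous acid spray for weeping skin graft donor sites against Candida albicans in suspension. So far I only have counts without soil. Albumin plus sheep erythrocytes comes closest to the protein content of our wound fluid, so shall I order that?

That mixture can understate killing, while low albumin alone exaggerates it. Composition matters more than total protein, probably because exudate's peptides readily consume chlorine and red cells overdo the quenching.

Put your yeast in sterile broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L NaCl, pH 7.2). Give 1 mL two minutes with 1 mL of 3 g/L bovine albumin, then add 8 mL of spray. Neutralize samples after 1, 5 and 15 minutes. Support for this recipe is slim and bacterial, so compare it with equally diluted acute exudate for Candida.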